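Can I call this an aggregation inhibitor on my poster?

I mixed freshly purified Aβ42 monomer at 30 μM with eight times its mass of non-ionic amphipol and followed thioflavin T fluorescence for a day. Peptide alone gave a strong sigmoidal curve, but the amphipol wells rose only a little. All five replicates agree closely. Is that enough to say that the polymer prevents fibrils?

Best answer: Not yet. Monomer in this polymer can produce plenty of fibrils with little fluorescence, perhaps because attached polymer excludes the dye. Every replicate would share that error. Oligomers preformed in detergent and then trapped in amphipol can remain free of fibrils, yet their trace looks nearly identical.

The evidence is limited, so check your own mixture. Once the control has fibrillated, examine both samples and polymer alone by negative-stain electron microscopy, comparing several fields. Abundant fibrils mean the dye is under-reporting. Until then, claim only lower fluorescence.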